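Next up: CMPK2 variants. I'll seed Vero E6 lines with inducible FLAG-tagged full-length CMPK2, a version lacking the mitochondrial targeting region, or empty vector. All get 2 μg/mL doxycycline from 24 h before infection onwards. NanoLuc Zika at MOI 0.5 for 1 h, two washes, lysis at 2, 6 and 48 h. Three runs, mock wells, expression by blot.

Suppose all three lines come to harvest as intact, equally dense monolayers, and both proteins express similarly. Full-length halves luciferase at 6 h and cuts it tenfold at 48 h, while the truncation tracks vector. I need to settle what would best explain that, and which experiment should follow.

I'd first ask whether a mitochondrial protein could lower the signal simply by killing infected cells. At MOI 0.5, roughly 40% of cells are infected initially, so halving the 6 h signal would mean losing about a fifth of the monolayer within hours. A tenfold drop at 48 h, after the virus has spread, would need much heavier losses. Intact, equally dense monolayers argue strongly against that. Doxycycline can affect mitochondria too, but all three lines receive it.

Timing matters more for the interpretation. Incoming genomes are translated within the first few hours, whereas new RNA usually contributes substantially only after roughly 10–12 h. The 6 h deficit therefore largely precedes amplification. By 48 h there have been roughly two or three infection cycles, and a twofold loss per cycle compounds to four- to eightfold, near your tenfold. You needn't invoke a second block in RNA synthesis. NanoLuc carried over in the inoculum could survive two washes, but it would shrink the early difference rather than create it, and your 2 h reading puts a rough ceiling on it.

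The best explanation is real antiviral activity that requires CMPK2's targeting region, probably through mitochondrial localisation, and acts early. Reduced translation of incoming RNA is the leading candidate, though infection alone cannot separate that from entry or RNA stability.

Next, transfect the three induced lines with a polymerase-dead Zika reporter replicon RNA, which bypasses entry and cannot amplify. Include a capped firefly control mRNA, and measure both luciferases and reporter RNA at about 2, 4, 6 and 8 h. Less NanoLuc per RNA with firefly spared would support selective inhibition of viral translation. A fall in both would suggest general translational suppression, faster RNA loss would suggest decay, and no difference would point back to entry or uncoating.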